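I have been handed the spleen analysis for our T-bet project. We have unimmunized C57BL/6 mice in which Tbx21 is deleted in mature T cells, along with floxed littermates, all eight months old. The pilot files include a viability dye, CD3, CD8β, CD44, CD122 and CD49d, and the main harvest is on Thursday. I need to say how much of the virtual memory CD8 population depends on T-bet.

My worry is what will remain in the knockouts. The CD44hi CD122hi CD49dlo gate also holds Ly49+ regulatory CD8 cells, which do not appear to need T-bet and approach their middle-age peak in mice like ours. They could make a nearly complete virtual memory loss look partial. Littermates cannot cancel this, because the mixture differs by genotype.

I will therefore give anti-Ly49 clone 14B11 its own channel, using naive CD8 cells as the negative reference and NK cells as the positive. After drawing the usual gate on live singlet CD3+ CD8β+ cells, I will measure its Ly49+ fraction, f, in each mouse. Virtual memory frequency is then the gate frequency × (1 − f). I will report both subsets per spleen and check whether dimmer CD122 has pushed knockout cells outside the gate.

Findings differ between labs, so I should confirm in a fixed aliquot that Helios is concentrated in our Ly49+ cells. Even then, I will call them Treg-enriched. The pilot files can only describe the mixture.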